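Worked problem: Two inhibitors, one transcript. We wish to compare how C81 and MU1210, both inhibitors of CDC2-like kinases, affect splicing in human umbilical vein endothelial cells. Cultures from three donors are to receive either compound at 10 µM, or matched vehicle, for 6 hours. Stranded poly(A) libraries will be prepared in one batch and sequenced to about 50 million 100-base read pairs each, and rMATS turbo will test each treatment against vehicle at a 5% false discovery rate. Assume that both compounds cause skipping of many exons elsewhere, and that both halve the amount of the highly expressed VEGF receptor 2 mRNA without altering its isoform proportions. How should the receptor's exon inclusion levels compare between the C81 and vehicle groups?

Exon inclusion is a ratio of reads supporting inclusion to those supporting inclusion or skipping, adjusted for effective length. Halving every isoform therefore leaves it unchanged. Could the lower coverage hide a splicing change? That would require sparse junction reads, but a highly expressed transcript at 50 million read pairs should retain ample coverage even when halved. The many skipped exons elsewhere also provide a check that the method detects drug-induced changes in these libraries.

The receptor's inclusion levels should be essentially the same with C81 and vehicle, with differences near zero and no significant rMATS events expected. Its twofold decrease will appear in gene-level expression analysis, as a log2 fold change near −1.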